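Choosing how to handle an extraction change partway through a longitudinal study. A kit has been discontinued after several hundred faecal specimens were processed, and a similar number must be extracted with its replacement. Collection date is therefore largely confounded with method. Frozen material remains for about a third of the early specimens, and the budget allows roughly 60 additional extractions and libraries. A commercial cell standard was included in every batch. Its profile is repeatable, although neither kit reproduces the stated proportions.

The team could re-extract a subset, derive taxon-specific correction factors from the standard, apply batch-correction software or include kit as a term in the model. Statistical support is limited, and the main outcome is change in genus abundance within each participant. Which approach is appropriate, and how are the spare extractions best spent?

Re-extract a subset and use the paired results to estimate the kit effect for each genus. The standard covers too few taxa, in the wrong matrix, to supply corrections. A cell mix can also miss its stated proportions for reasons specific to the product, so that mismatch alone doesn't condemn either kit, and the repeatable profile is still useful for tracking drift. Batch software or a kit term alone cannot reliably separate method from time.

1. Spend about 48 extractions on early specimens with the new kit, choosing different participants with varied communities, preferably baselines from people whose series span the switch.

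2. Use the other 12 for repeatability. If any old kit remains, use some with it to distinguish storage effects from kit effects. Spread everything across the upcoming batches, retaining the standard.

3. For each common genus, calculate the mean paired difference in centred log-ratio abundance, and plot differences against abundance. Where the offset is consistent, adjust the early values. Where it is erratic, or detection differs between kits, restrict that genus to comparisons within one kit.

4. Analyse change within participants, repeating the analysis at each offset's confidence limits and again using only comparisons within one kit. Trust findings that agree.

If the main contrast is baseline against endpoint and there are no more than about 60 participants with frozen baselines, re-extract all those baselines instead. That removes the kit difference from their primary comparison without any correction.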